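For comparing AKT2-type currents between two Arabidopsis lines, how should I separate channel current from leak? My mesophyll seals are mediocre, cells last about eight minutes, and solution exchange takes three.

I'd use a blocker on each cell, applied locally, and analyse the difference current. AKT2 has an instantaneous, weakly rectifying component that looks like leak, so P/N or linear subtraction would remove part of your signal.

1. Position a wide pipette about 100 µm from the cell, containing bath solution plus 10 mM CsCl, with osmolality matched. Gentle flow gives block within seconds.
2. Wait a fixed two minutes after break-in, then step from about +40 to −160 mV in 20 mV increments lasting one to two seconds.
3. Apply caesium, repeat and subtract. Block is voltage dependent, so compare the lines at negative potentials.
4. Monitor current with brief steps to the potassium equilibrium potential, set well away from zero, for example near −40 mV. Potassium channels carry nothing there, so drift flags a changing leak and a cell to reject.

Caesium also blocks other inward potassium channels, so report instantaneous and time-dependent components separately in pA/pF, ideally with an akt2 knockout for reference.

If your cells open before a gigaseal forms, negative holding may be shortening their lives. Try a few at a 0 mV command while settling and between steps, and use that for both lines if they last longer.

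Without local application, start bath exchange by minute three and skip washout. If cells still die too soon, estimate leak from a line through zero current at 0 mV and the measured current at the potassium equilibrium potential. That assumes a linear, nonselective leak, so check it against your few successfully blocked cells.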